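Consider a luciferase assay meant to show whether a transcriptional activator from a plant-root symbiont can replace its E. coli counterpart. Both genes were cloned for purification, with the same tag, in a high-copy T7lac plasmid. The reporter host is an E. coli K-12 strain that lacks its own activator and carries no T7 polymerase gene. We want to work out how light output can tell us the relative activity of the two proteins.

The customary first move is to subclone, which assumes that no T7 polymerase means no controllable transcription. That assumption can fail.

Let N be plasmid copy number, r(I) the transcription rate per copy at IPTG concentration I, b the proteins made per transcript, and k the rate constant for dilution and decay. At steady state, abundance is

P = N × r(I) × b / k.

Even a small r can suffice, because N is large and regulators often need only hundreds of molecules. If host transcription crosses the LacI-controlled operator, r also rises with IPTG. That mechanism is unproven and the supporting evidence is sparse, so P must be measured.

Therefore, transform the existing plasmids, apply 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot at a fixed density, normalizing to total protein. Since b and k can differ between proteins, choose separate doses satisfying P₁ = P₂, then compare light output. Since r(0) need not vanish, use empty vector at each dose as the baseline. Subclone if P is undetectable or flat.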